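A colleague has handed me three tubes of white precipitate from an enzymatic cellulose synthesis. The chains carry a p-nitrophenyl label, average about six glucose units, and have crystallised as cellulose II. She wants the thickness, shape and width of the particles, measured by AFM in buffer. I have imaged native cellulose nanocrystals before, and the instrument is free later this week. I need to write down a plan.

My biggest decision is what to put under the sample. I would instinctively choose graphite, since it holds native nanocrystals and might bind the aromatic label. But on graphite this material tends to appear as soft, round features that the tip tracks poorly, whereas hydrophilic mica shows rigid sheets. Both give heights of roughly 4 nm, so a sensible thickness would not warn me that the outlines were unreliable. All three batches will go on mica.

I must start a day early:

1. I will disperse each batch in water at about 4 mg/mL.
2. I will spread 60 µL over about 1 cm² of freshly cleaved, untreated mica and air-dry it for 16 hours at room temperature.
3. I will rinse with deionised water and blow off droplets gently with carbon dioxide.
4. I will paint a nail polish border around the mica to confine the buffer, and let it set.
5. I will mount the sample and add about 220 µL of 50 mM sodium acetate, pH 5.0.
6. I will use tapping mode with a probe of about 0.25 N/m and 5 nm radius, keeping the force low so that sheets stay put.

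I will skip overlapping piles and take several profiles across each isolated sheet. If the fields are crowded, I will reduce the loading equally for all batches. The chains stand roughly upright, so I expect 0.5 nm per glucose unit, plus a little for the label. Heights of 8–10 nm would suggest double sheets or longer chains. Trace and retrace must agree, and outlines must survive rescanning. Phase can only support a claim of rigidity, because adhesion affects it too.

The evidence on supports is thin and mostly qualitative, and dilute, never-dried deposition is untested. Either surface might rearrange or select particles, so I will report dimensions for mica-bound, dried and rehydrated material.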